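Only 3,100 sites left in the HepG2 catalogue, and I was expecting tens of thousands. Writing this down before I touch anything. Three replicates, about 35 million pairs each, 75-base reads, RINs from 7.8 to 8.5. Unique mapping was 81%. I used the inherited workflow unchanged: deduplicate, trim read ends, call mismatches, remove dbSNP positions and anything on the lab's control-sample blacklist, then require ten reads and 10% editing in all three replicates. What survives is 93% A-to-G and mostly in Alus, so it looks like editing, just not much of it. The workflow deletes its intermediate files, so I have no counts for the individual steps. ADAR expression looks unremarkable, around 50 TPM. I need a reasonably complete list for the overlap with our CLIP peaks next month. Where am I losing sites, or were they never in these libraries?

My best bet is that the final filter is too strict for this depth. I'll rerun one replicate keeping the intermediates, and count total and known REDIportal sites at each step. My suspects, in order:

1. Requiring ten reads and 10% in every replicate discards most Alu sites, which are thinly covered and weakly edited. I'll pool the replicates, require ten reads, three edited reads and about 2% editing, then ask for support in two libraries.

2. If the libraries are poly(A) selected, most intronic sites were barely sampled. The prep record and intronic read fraction will tell me.

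3. The blacklist may contain real editing if the controls were ordinary RNA samples, or even ADAR1 knockouts, where ADAR2 can keep editing Alus. How much survives varies between lines, so I'll check the list itself. If it's mostly A-to-G in Alus, I'll drop it. I'll also use only common genomic SNPs, since dbSNP includes some editing sites.

4. Deduplication or trimming may be eating coverage. I'll check that deduplication uses both mates and trimming takes only about six bases per end.

As I relax things, A-to-G should stay near 90%. An Alu editing index matching similarly prepared public HepG2 data would confirm that editing itself is normal.

If coverage under the CLIP peaks is still poor, I'll add ENCODE's HepG2 total or nuclear RNA data. Either way, the overlap background should include only adequately covered adenosines, or I'll mostly be measuring expression.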